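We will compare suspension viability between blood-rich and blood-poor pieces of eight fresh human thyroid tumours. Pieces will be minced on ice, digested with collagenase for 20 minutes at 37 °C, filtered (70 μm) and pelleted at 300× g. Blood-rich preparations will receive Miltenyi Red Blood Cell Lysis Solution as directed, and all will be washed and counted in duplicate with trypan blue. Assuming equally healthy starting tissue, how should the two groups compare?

Only the blood-rich preparations undergo red cell lysis, so any injury from that step would count against them alone. However, ammonium chloride lysis depends on the abundant anion exchanger and carbonic anhydrase of erythrocytes, which make them load with salt and burst within minutes. Nucleated tumour cells swell far more slowly and tolerate the directed exposure well, so any loss should be small beside the variation between pieces.

We therefore expect similar viability in the two groups. We will score nucleated cells only, average the duplicate counts and compare the groups within each tumour, treating scattered differences of a few percentage points as ordinary counting and handling variation.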